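What if your negative control is doing something? In calcium imaging, sensitised neurons can respond to the mere push of added buffer. A threshold calculated from that control climbs, so real drug responses go uncounted and the sensitisation can vanish from the results.

DNA damage assays have a similar difficulty. Repair inhibitors are added to make damage visible as strand breaks, but in differentiated airway cultures the usual dose raises breaks by itself, for unknown reasons. Both baselines move towards the effect being sought, and replication won't move them back.

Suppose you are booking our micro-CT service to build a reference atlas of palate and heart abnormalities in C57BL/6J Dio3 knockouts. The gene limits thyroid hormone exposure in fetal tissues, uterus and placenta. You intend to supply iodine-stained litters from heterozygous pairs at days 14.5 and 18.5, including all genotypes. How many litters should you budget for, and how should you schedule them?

Before counting, notice that every reference specimen would come from a potentially affected pregnancy. If affected specimens define normal, abnormalities pass as ordinary variation. Your wild-type littermates would set the boundary, as the buffer responses do. In Dio3 intercrosses they can themselves be delayed or have palate and heart defects, possibly from altered hormone exposure, so the atlas would understate the phenotype.

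There is no dose to turn down here, so budget for a second cross. Schedule wild-type × wild-type matings alongside the intercrosses for both ages, using colony mates matched for age and parity. Choose litter numbers from pilot between-litter variance, since the dam is the replicate between crosses. Score scans blind, keep the two wild-type groups apart, and compare both within litters and between crosses, separately at each age.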